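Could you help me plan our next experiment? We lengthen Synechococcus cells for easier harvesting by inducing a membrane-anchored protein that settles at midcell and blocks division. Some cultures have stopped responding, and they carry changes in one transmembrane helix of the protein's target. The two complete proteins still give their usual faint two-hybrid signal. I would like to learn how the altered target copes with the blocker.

First establish whether the blocker still arrives, because complete proteins can keep their two-hybrid signal after recruitment fails. That warning rests on thin evidence from Bacillus, so test it here. Replace the native target gene on every chromosome copy, then score fluorescent blocker at separately labelled rings, confirming similar levels of intact fusion. Find a stable blocker segment that localizes alone, even without lengthening cells, and repeat the interaction test with it beside the complete protein. Empty rings, reduced segment binding and normal uninduced length support lost recruitment. Pursue tolerance or activation if recruitment persists or cells are short.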